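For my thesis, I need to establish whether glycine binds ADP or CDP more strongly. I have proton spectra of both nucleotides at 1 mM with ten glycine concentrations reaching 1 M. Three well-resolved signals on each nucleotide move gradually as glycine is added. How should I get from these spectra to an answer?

These shifts arise as each proton averages its free and bound environments. Small or nearly linear changes can give extreme Kd values, so choosing one peak could reverse your answer.

Fit each proton to δ = δ₀ + Δδmax·L/(Kd + L), with L the glycine concentration. Then rank by one jointly fitted Kd per nucleotide, showing the individual spread. If large, saturating shifts conflict, report them separately. Straight lines cannot be ranked.

Trust only an order that survives dropping each proton, and confirm it independently, since pooling is unvalidated for such pairs.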